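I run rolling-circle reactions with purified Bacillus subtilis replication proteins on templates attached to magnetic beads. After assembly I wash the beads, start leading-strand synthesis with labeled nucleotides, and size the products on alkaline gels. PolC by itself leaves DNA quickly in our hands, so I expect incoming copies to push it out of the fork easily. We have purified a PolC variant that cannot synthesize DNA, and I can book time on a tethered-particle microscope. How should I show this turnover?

Most people would add the variant and look for a shorter smear than in the buffer lane. That assumes the variant only competes. It might also bind and stabilize the helicase complex, lengthening products or hiding displacement. PolC's brief stay on bare DNA settles nothing, because partners at a fork can hold a polymerase far longer.

1. Make the central comparison first. Split one washed batch among buffer, active PolC and inactive PolC, at several matched concentrations. The variant must also lack exonuclease activity, or degradation could mimic shortening. Equal lengthening with both proteins suggests noncatalytic stabilization. Products shorter with the variant than with buffer suggest displacement, provided fork speed is unchanged.
2. Repeat those conditions on the microscope. A gel adds up synthesis across pauses, so active enzyme can lengthen products merely by refilling empty forks. Score total lengths and uninterrupted runs separately. Shorter uninterrupted runs with inactive than active enzyme point to exchange.
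3. Start by defining a pause as at least three seconds below a tenth of the mean speed. Estimate resolution from idle tethers, and exclude unresolved bins from exponential fits.
4. Measure unwinding without active polymerase, with and without the variant. Longer unwinding supports stabilization. Note its speed so that you do not score it as synthesis.
5. Watch for restarts when only the variant is free. These indicate that the original PolC stayed.
6. Assemble with the variant, wash, and supply active PolC. Failure to rescue argues against exchange.
7. Run a gel time course with saturating variant. Normal growth that stops near the unchallenged single-molecule total length suggests replacement after spontaneous dissociation. Continued growth in a parallel reaction with free active enzyme, blocked by the variant, confirms that it competes.

Stabilization by extra polymerases is an inferred mechanism and may not apply to Bacillus, so step 4 matters. Limit your conclusion to the leading strand and the concentrations tested.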